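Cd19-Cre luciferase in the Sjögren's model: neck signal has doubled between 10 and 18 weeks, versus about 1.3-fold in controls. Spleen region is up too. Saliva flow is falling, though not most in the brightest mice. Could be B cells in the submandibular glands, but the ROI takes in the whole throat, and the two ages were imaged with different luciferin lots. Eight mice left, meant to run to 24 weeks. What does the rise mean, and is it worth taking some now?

My best bet is general B cell expansion, including the cervical nodes, since the spleen is up too. Gland infiltration may contribute, but saliva flow tracks it too poorly to tell. A lot effect should hit controls equally, leaving about a 1.5-fold excess.

I'd keep all eight to 24 weeks, since splitting them weakens both time points.

- Now, I'll compare neck-to-spleen ratios in the existing images. A rising ratio would favor local accumulation, in either nodes or glands. I'll also check that the neck has gained contrast against nearby fur, since this reporter labels B cells throughout the body and that background varies between sessions.
- At 21 and 24 weeks, I'll use one lot and fixed timing.
- At harvest, I'll inject luciferin and promptly image glands, nodes and spleen separately, then do focus scores and B220/CD3 staining. The adherent nodes must come off the glands first.

If I need 18-week histology, I'll use separate age-matched mice.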